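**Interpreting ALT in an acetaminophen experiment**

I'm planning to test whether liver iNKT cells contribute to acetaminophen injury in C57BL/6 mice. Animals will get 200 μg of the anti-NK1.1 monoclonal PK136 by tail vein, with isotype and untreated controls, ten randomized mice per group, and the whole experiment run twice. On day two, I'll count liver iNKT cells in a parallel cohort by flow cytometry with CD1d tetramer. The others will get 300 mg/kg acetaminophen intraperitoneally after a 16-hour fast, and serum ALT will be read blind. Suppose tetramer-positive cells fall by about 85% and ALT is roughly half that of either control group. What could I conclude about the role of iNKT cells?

PK136 is a standard reagent for depleting NK cells. Using it to isolate an iNKT contribution assumes that iNKT cells are the only relevant NK1.1-bearing population, and C57BL/6 liver does not meet that condition. Conventional NK cells and resident ILC1s are abundant there, and 200 μg should deplete them extensively, along with some other NK1.1-positive T cells.

Tetramer staining avoids the problem of injected antibody masking NK1.1, so the 85% fall is credible. However, it says nothing about those other populations, and the isotype control removes none of them. Their loss is comparable in scale to the iNKT loss, and they share outputs such as interferon-γ, so they could account for the entire halving of ALT. That could happen even if iNKT cells were irrelevant or mildly protective.

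The supported conclusion is that anti-NK1.1 treatment reduces acetaminophen injury as measured by ALT. A specific role for iNKT cells would remain unestablished. Testing it requires a more selective comparison, such as Traj18-deficient mice against littermates with iNKT reconstitution, alongside anti-asialo-GM1 treatment, which depletes conventional NK cells while largely sparing iNKT cells. Histology and early glutathione or adduct measurements should confirm that any protection reflects less injury from the same degree of drug activation.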